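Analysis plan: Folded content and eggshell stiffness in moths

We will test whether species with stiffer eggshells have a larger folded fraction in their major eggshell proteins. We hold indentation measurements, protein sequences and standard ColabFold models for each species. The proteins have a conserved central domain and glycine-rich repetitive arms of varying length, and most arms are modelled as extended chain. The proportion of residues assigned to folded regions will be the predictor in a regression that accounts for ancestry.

Each model derives from an MMseqs2 alignment, which can be nearly empty over low-complexity arms. Such arms tend to be rendered as coil, so our predictor could reflect search coverage as much as structure.

Before scoring any protein, we will therefore tabulate non-gap depth per residue. Sparsely covered proteins will be searched again, unmasked, with Jackhmmer, which may find hundreds of times more sequences. Queries will stay below about 1,000 residues with domains intact. Hits from UniRef90, small BFD and MGnify will be merged, using initial minima of 50% coverage and 20% identity. After verifying added depth in the arms, we will produce five models with eight ensemble passes and Amber relaxation.

Arms whose topology recurs across independent runs will count as candidate folds, including those near pLDDT 50. We will fit the regression under both searches and report any disagreement as alignment dependence. Because this procedure is little validated and can yield false solenoids, conclusions resting on those folds will remain provisional until compared with eggshell diffraction.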